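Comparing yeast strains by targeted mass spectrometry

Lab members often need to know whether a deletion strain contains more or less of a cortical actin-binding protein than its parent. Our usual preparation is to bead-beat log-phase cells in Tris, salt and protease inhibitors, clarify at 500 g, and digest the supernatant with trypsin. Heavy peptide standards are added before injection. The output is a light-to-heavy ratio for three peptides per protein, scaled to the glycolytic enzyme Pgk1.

For this class of protein, treat clarification as a fractionation. The buffer has no detergent, so cortex and membrane fragments can sediment, and the share lost can depend on the strain. The resulting error can be about twofold. Heavy standards and Pgk1 cannot reveal protein discarded before digestion, and replicates repeat the error.

1. Break a matched portion of each culture in SDS buffer, heat it, and take it uncleared through an SDS-compatible digestion. This is the measurement that establishes abundance.
2. Bead-beat the remainder in the usual buffer. Compare breakage under a microscope, because intact cells will inflate the pellet signal.
3. Draw the homogenate off the beads and reserve some as input. Spin the rest immediately and record the g-force so that others can reproduce the separation.
4. Bring the pellet to the same volume as its supernatant. Heat input and both fractions in SDS, then digest equal volumes with equal amounts of standard. Matching peptide mass would misrepresent each fraction's share.
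5. Calculate p = P/(P + S), using pellet and supernatant light-to-heavy ratios without Pgk1 scaling. P + S should be close to the equivalent input, or recovery was uneven.
6. Check that the deletion-to-parent supernatant ratio equals the total ratio × (1 − p_deletion)/(1 − p_parent). This holds if Pgk1 partitions alike in both strains, and it shows how much of the difference the spin caused.
7. Report redistribution if only p changes, altered abundance if only the total changes, and both if both do. Study synthesis or turnover only when the total differs.
8. Follow any shift with imaging against a membrane marker, since aggregates sediment too. To resolve smaller membranes, use successively faster spins with matched volumes and compartment markers.

There is no established correction factor, so determine p for each strain in independent cultures.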